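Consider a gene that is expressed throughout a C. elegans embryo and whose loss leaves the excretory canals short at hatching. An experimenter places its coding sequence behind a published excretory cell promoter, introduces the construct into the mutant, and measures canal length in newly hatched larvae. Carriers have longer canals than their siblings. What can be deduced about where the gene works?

Start with how the measurement arises. Outgrowth begins in the embryo, so length at hatching records earlier gene activity. Call the period when the gene is needed W, and call the set of cells supplied by the transgene during that period S.

Rescue shows that expression in S is sufficient. It singles out the excretory cell only if S contains nothing else. Larval images cannot establish this, because they are taken after W. Additional lines and single-copy insertions cannot establish it either, because they reuse the promoter.

For pgp-12 and glt-3, reporters show expression in other embryonic tissues. Thus pgp-12 rescue is consistent with autonomy but leaves other sources open. The observation is qualitative and no false rescue has been demonstrated, so you must examine your own construct. The procedure follows from this reasoning.

1. Specify W, including stages before scoring.
2. Measure S by imaging the exact fragment's reporter in whole embryos throughout W, ideally at matching copy number. The inference depends chiefly on this step.
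3. If S includes other cells, shrink it and repeat the rescue. The 785 bp upstream of the T28H11.8 start codon gives detectable expression only in the excretory cell, from threefold onward.
4. Compare onset with W using reporter and single-cell RNA data. T28H11.8 starts hours after the cell's birth, making failed rescue or residual lumen after depletion ambiguous.
5. Since sufficiency does not imply necessity, tag the endogenous protein with ZF1 and express ZIF-1 from the verified driver.
6. Account for other causes of defects. Endogenous ZIF-1 removes tagged protein from early somatic cells, so compare hatching and canals in tag-only, no-driver animals with untagged animals. Use zif-1(gk117) if the protein is required early. Check driver-only canals too.
7. Verify loss in the target and retention in neighbors. Place the tagged allele over a null, where a stronger defect suggests incomplete depletion.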